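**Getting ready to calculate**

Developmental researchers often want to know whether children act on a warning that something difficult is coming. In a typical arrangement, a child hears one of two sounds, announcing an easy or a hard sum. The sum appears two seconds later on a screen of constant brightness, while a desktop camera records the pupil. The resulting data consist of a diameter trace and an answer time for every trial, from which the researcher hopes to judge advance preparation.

Fit a straight line to the pupil trace from about 0.7 seconds before the sum to 0.3 seconds after it, and take its gradient as the index of preparation. For blink-corrected diameters p at times t, the gradient is Σ(t − mean t)(p − mean p) / Σ(t − mean t)². Obtain it from each child's average for each warning, and compare warnings within children.

The reason lies in timing. Just after two taps are opened, one bath may be filling much faster although the water levels are almost equal. Likewise, last-moment effort alters the pupil's rate of growth before much extra size accumulates. Mean diameter measured against a baseline before the warning may thus wrongly suggest that children do not prepare. The pupil's delay also explains why the fit can extend past the sum's appearance, since thinking about it takes around 0.4 seconds to register.

The window derives from sparse adult evidence. Choose its start from the final upswing of all conditions combined, before any comparison, and confirm that the segment is nearly linear and the conclusion tolerates small shifts. Retain size too, as it can be informative in simple tasks.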